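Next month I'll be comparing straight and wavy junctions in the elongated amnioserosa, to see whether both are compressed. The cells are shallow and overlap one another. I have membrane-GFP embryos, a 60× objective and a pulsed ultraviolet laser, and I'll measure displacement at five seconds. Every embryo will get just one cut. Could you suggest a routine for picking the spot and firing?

With one cut per embryo, you needn't fear that an earlier wound has relaxed the tissue. Do think, though, about how you would know a cut was clean. A reporter shows damage to whatever it labels, so an intervention can appear selective while harming something else that affects the result.

Your membrane signal won't directly reveal an injured nucleus, and amnioserosa nuclei often protrude beneath junctions. Hits on them go with outward movement, whereas most cuts move inward. We don't know why. If your straight junctions happened to cross nuclei more often, you might wrongly decide that straight means tensed.

Cross in histone-RFP so that you can steer clear of nuclei. Begin with a few trial shots to learn how wide and deep the damage goes. For each real cut, scan from the junction down through the nuclei at the last moment, and reject the spot if any nucleus, even a neighbour's, falls within that range. Apply the same rule to both shapes. Fire, record the movement, and scan the nuclei again. Ask a labmate to mark hits without seeing the movies, and set those cuts apart before drawing conclusions from any that opened outward.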